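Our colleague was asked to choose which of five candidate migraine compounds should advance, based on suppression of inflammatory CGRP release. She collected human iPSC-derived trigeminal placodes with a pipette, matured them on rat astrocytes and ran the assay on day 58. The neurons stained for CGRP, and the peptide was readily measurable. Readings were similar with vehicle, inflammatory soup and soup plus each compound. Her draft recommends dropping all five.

The recommendation is premature, because soup produced no increase for the compounds to suppress. The likely cause is the collection step, which separated the placodes from the flat cells that appear to support peptidergic identity. Astrocytes disguise that loss by restoring CGRP staining and resting secretion without restoring soup responsiveness.

She should start again and, near day 15, passage all the cells together using Accutase. The unsorted suspension belongs on Matrigel at 200,000 cells/cm², in medium with N2, B27 minus vitamin A, BDNF (20 ng/mL), ascorbic acid (0.2 mM) and forskolin (2 µM), until day 55 or later.

Because this approach is not widely replicated, two controls should pass before any ranking. First, 24 hours of soup should roughly triple release or better, relative to vehicle with matched forskolin. Second, 10 µM sumatriptan, added an hour ahead and kept in during stimulation, should reduce that rise. She can then compare the candidates by how much of the evoked increase each removes.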